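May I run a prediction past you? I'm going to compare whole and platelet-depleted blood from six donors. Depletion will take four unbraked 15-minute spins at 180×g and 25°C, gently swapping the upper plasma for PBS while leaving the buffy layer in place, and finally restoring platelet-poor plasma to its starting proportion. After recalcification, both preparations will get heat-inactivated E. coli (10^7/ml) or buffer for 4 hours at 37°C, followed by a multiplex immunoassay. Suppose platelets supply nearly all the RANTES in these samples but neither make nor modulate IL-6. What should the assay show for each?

Your prediction depends on the two preparations having comparable leukocytes and plasma, since losses affecting only the depleted arm will not cancel in a ratio.

I would first consider whether drawing off the upper layer four times removes the cells that make IL-6. At 180×g for 15 minutes, most leukocytes settle into or near the buffy layer while many platelets stay suspended. You are leaving that layer in place and avoiding remixing from the brake. Halving IL-6 by cell loss would take roughly half the monocytes, whereas this handling should lose only a small share. A differential count on the final preparations will confirm that. Restoring plasma to its starting proportion also deals with the main fluid difference, namely dilution of complement and other factors needed to recognise E. coli. The extra handling may shift IL-6 somewhat, but is unlikely to resemble the loss of a cytokine's main source.

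The other consideration is how much RANTES survives depletion. Some platelets will remain near the buffy layer, and the returned plasma will carry a little RANTES. These set a floor, but would hide the difference only if depletion largely failed or the platelets released most of their contents during plasma preparation. Neither is likely with gentle, repeated separation. Because RANTES is stored in platelet granules, recalcification can also release it without bacteria, so compare the absolute concentrations as well as the increments over buffer.

You should see much less RANTES in depleted blood, falling broadly with the platelet count, both with E. coli and wherever there is appreciable release in buffer. IL-6 should be low with buffer and rise strongly with E. coli to about the same level in both preparations within each donor.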